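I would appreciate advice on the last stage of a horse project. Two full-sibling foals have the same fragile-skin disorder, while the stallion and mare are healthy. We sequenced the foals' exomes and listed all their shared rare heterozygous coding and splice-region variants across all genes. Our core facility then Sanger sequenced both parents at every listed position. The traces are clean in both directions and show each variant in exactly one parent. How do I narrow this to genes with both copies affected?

The standard approach keeps genes with one variant from the stallion and another from the mare. Its weakness is that it discards a true pair whenever a carrier parent goes undetected, which short-read callers are most prone to beside repeats. The warning sign is a variant shared by the offspring but assigned to neither parent.

You have no such variants. Your list came from the foals, and clean Sanger traces give every entry a parent of origin. The standard filter is therefore appropriate, with no need to hunt for overlooked parental alleles.

1. Group the variants by gene and label each as paternal or maternal from the traces.

2. Keep genes with at least one of each. Set aside those whose variants all came from one parent.

3. Rank the remaining pairs by rarity, predicted damage and relevance to skin, without excluding unfamiliar genes.

4. Confirm the leading pair in both foals, and check any predicted splice effect in RNA.

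Homozygous variants and deletions fall outside this list, so search for those separately.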